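A sample can carry the very substances that prevent its detection. Take DNA from a sheep's nasal swab, tested by PCR for a respiratory bacterium. The undiluted extract can be negative while a tenfold dilution is positive, possibly because abundant background DNA holds back amplification.

Or take a sugar polymer released by diatoms. Enzymes that should reveal it can fail in concentrated culture medium, perhaps inhibited by other polymers, and then work after chromatography. Each time, the target was there all along. Let us try a new problem.

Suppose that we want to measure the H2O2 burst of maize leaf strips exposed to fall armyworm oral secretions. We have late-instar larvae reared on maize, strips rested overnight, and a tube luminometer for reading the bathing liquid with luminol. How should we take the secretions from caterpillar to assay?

Again, a complex biological fluid is headed for a reporting reaction. Peroxide is our target, luminol replaces the enzymes, and regurgitant supplies the bystanders. If they interfere, we will underestimate the burst or miss it.

For this insect, that is a suspicion. For *Mythimna loreyi* on rice strips it is known: crude secretions suppress the light even at 1:500 and can mask the response completely. The swab remedy transfers badly, because dilution also weakens our stimulus, and heating is unlikely to work.

So dialyze a portion at 3.5 kDa. Without tissue, compare the light gained from 2 µM H2O2 in water, crude secretions and dialyzed secretions. If crude material lowers the gain and dialysis restores it, use the retained fraction, starting from the rice conditions of 1:100 and readings over five hours.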